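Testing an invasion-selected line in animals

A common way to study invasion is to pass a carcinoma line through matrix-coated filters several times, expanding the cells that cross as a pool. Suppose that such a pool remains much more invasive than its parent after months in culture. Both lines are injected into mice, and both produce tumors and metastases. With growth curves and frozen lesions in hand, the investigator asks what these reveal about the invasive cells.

The answer depends on which cells grew. Filter selection leaves parental-like cells in the pool, and a mixture can score as invasive for months. The mouse then selects again, so those leftover cells may produce nearly every lesion. Growth curves cannot reveal this replacement.

First find a heritable difference between the subpopulations, using DNA-content flow cytometry and copy-number profiling. Sort distinct peaks before profiling them, since bulk DNA averages the mixture. Ideally, do this before injection.

Next comes the decisive comparison. For the injected batch and for each tumor and metastasis, calculate:

Selected share = nuclei of the selected subpopulation / all human tumor nuclei.

Leave mouse stroma out of the denominator. Because ploidy can change, confirm ancestry with a second marker, such as an amplification confined to one subpopulation.

Credit each lesion only to the populations recovered from it. A falling share shows a disadvantage in that mixture and host. To learn whether the selected cells form tumors alone, purify them, retest invasion and inject them separately.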